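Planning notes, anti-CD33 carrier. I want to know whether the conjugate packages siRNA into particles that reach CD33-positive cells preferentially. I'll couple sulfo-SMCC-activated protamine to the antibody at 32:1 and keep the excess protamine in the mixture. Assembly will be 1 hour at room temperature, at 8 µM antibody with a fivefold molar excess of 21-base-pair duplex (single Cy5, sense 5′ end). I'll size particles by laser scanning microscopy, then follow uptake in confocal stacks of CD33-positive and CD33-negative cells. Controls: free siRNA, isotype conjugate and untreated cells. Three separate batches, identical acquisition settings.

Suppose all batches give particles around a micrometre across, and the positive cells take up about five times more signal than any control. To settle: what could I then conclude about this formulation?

The measured signal begins as one Cy5 on each duplex. The dye could alter assembly, but it would have to compete with about forty phosphate charges binding a large excess of protamine. A modest size shift is conceivable, whereas creation of micrometre particles by the dye alone is unlikely. The isotype control also carries the same label.

During assembly, 40 µM duplex can partition between antibody-bound protamine and the much larger free pool, nominally up to 256 µM. Antibody-free complexes could therefore form and enter cells nonspecifically. If that route dominated, however, the isotype mixture and the CD33-negative cells would give comparable signals. The fivefold difference shows that it does not. Free protamine may well help build the particles, and it is part of the formulation being tested.

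At imaging, small complexes escape sizing, while cell-associated label can remain on the surface, enter endosomes or outlast its RNA. Confocal stacks can reasonably separate interior signal from the rim, provided only the interior is counted. They cannot establish that the guide strand reaches the cytosol.

The supported conclusion is that this formulation, including its excess protamine, reproducibly packages siRNA into roughly micrometre-sized particles and delivers the labelled cargo preferentially to CD33-positive cells, in a manner dependent on the anti-CD33 antibody. Whether purified conjugate would suffice, which particle sizes account for uptake, and whether silencing follows are separate questions.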